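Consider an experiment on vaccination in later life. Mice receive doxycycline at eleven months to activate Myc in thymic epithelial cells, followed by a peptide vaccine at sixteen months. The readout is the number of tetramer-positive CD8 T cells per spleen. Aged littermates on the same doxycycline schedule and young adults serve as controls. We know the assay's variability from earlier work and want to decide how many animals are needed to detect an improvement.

Each transgenic value comes from one of two populations. With probability p, the thymus regrows and the expected readout is μ + δ. Otherwise it stays at the aged mean, μ. The transgenic average is therefore

p(μ + δ) + (1 − p)μ = μ + pδ.

Sample size scales with the inverse square of the difference, so pooling costs roughly 1/p² times as many animals. Taking p = 0.35, a provisional value to verify in your colony, the penalty is about eightfold.

Recovering δ requires a label for each mouse. The reporter supplies none, since both populations express it alike. Thymus size does, provided it is recorded before challenge can alter it. Therefore, regress cellularity on ultrasound volume in unvaccinated young, aged and induced mice, set a cutoff near 1.5 times the aged-control mean count, and scan the experimental animals before vaccination.

Inducing N mice yields Np responders on average, so obtaining n takes at least about 3n. Enlarged mice minus littermates then estimates δ, while unenlarged mice minus littermates should be near zero. These labels are not randomized, so examine baseline health and present the pooled difference as well.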